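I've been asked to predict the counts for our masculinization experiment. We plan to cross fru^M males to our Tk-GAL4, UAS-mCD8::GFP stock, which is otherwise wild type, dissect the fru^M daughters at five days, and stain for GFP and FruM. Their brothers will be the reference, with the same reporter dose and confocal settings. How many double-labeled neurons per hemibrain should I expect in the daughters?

Unequal detection is the obvious worry, but reporter dose and imaging are matched.

I'm tempted to write "same as males", yet that prediction uses only one of the two alleles at the locus. It assumes that once an active copy is present, its partner is irrelevant. Genotypes with the same number of active copies can differ, and when they do, a property of the pair gets blamed on the one allele that was being watched.

Here the partner is a wild-type fru from the reporter stock. Males have about five to six of these neurons per hemibrain, and fru^M/+ females are known to develop an incomplete set. Females with fru^M over the fru^4-40 deficiency develop the full set. I couldn't have deduced that, since both have one FruM-producing copy, and nobody knows the mechanism. Our cross would make FruM look less capable than it is.

So my prediction is fewer cells than in males, with the size of the gap to be measured in a pilot. To test sufficiency, I'll first build fru^4-40 into the reporter stock, then cross that to fru^M. I expect male numbers in those fru^M/fru^4-40 daughters. I'll compare them with +/+, +/fru^4-40 and fru^M/fru^4-40 males and with females lacking fru^M, keeping fru^M/+ females as their own group.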